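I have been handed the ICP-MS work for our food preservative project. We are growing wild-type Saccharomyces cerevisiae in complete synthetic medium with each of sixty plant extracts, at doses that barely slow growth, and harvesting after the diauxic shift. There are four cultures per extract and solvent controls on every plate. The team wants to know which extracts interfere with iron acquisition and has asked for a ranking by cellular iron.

Well-fed yeast with impaired iron uptake can accumulate molybdenum while Fe, Cu, Co, Mn and Zn stay statistically normal. An iron ranking could therefore bury the extracts we want. Iron or copper does fall in some settings, so I need all three readouts.

Evidence for the Mo-only pattern is narrow, and applying it to extracts is my extrapolation. First I will confirm that Mo is quantifiable and rises in fet3Δ, ftr1Δ, ctr1Δ and iron-limited cells under our protocol. I should also check whether the extracts themselves contain Mo.

After correcting for biomass and plate, I will calculate Z = (treated value − solvent median) / robust SD. I will keep anything above 3.5 for Mo or below −3.5 for Fe or Cu.

My working explanation for high Mo will be iron shortage, possibly through poor copper supply. Mitochondrial damage is the main rival, especially if K and Mn drop. To separate them, I will measure iron-regulon induction, see whether added iron or copper normalizes Mo, and test glycerol growth with and without each supplement.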